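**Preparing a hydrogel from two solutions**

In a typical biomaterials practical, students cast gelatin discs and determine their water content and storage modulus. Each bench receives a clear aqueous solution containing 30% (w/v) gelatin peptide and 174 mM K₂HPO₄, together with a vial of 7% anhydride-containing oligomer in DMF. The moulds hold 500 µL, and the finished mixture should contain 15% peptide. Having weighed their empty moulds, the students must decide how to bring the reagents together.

Most people would simply combine equal volumes, vortex and pour, and here that is correct. Pipette 250 µL of the aqueous solution into a tube, add 250 µL of oligomer and note the time. Vortex for 5 s and transfer to the mould without delay. The gel then contains 15% peptide, 87 mM phosphate and 3.5% oligomer.

More care is required when K₂HPO₄ is supplied as a separate concentrate. On entering a peptide solution, the concentrate throws down a white solid, which needs half a minute or more of thorough mixing to disappear. Any oligomer present during that interval begins linking an uneven mixture, and stiffness suffers. On these benches, however, peptide and phosphate already share one clear solution. No solid remains to dissolve and no concentrate will be added, so further preparation serves no purpose.

Allow several minutes for gelation at room temperature and longer for a full cure. A spare disc is a convenient way to judge when the others can be removed for washing, weighing and rheometry.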